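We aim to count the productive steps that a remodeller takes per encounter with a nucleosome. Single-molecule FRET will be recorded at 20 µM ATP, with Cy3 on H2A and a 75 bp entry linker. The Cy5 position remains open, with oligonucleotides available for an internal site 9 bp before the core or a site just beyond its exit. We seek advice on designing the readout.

One option sends the label into a closely packed part of the substrate. Even without such crowding, a label's size or charge may interfere with a reaction. A FLAG tag on a peptide, for example, can keep a competent enzyme from forming a ring in it, possibly because of the tag's charge.

Here, entry-side Cy5 might jam against the core and let DNA slip back. You would undercount productive steps and could mistake the resets for reversals. The mechanism is unproven, and the effect is not seen in every laboratory.

Because an entry dye can itself impede remodelling, choose the exit site and keep your long entry linker. Check both candidates against unlabelled nucleosomes on a native sliding gel, comparing product positions and the fraction shifted. Add recordings of nucleosomes alone, with enzyme, and with enzyme plus a non-hydrolysable analogue. At the entry site, binding can account for about half the rise and reset equally often, so whichever site you use, count steps only beyond what these controls produce.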